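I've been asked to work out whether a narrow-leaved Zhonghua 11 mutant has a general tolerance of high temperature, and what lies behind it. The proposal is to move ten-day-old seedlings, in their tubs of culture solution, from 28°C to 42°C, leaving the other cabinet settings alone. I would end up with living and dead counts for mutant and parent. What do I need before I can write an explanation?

Each death in those counts will come from some mixture of heating and shoot water loss, which full tubs won't prevent. Even if the cabinet holds 65% relative humidity, that warming more than doubles the vapor pressure deficit. The parent survives better in saturated air, and a water-conserving mutant leads by less there, so one setting could make me overstate general tolerance.

I need both genotypes at 65% and 100%, for three and four days, in 4.5 liters of solution replenished daily. I'll log leaf and solution temperatures and count survivors after ten days of recovery. Should both lines approach full survival in humid air, I'll heat for longer, because any gentler treatment could close the gap that way.

I also need extra seedlings for leaf sampling through 36 hours. Relative water content is 100 × (fresh weight − dry weight)/(turgid weight − dry weight), with turgid weight taken after soaking overnight.

If wetter mutant leaves accompany a larger lead at 65%, I'll write that water conservation explains part of its tolerance.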